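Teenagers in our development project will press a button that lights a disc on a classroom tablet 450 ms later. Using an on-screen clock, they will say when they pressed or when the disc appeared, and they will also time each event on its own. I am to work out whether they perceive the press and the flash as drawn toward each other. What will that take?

I need more than a difference of means. A pupil who gave the other event's time on 4% of trials would show about 18 ms of attraction per event with no change in perception. Among adults timing keypresses and tones online at mixed delays, a model of such errors fits about a fifth best. Teenagers, flashes and a fixed delay may behave differently, so I should check.

The crucial thing is to see each pupil's reports before any trimming. For press judgments, I'll count answers around 450 ms late against those around 450 ms early, and reverse that for flashes. An excess at the other event suggests false reports. Outliers in both directions need a lapse term. If the main peak has moved, rare errors cannot be the whole story.

For each pupil, I'll then fit a mixture that draws a fraction p of answers from the other event's distribution, using baseline biases and variances. AIC will compare it with no-shift and causal-inference binding models.

I'll present the full class alongside the class without pupils best fitted by that mixture.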